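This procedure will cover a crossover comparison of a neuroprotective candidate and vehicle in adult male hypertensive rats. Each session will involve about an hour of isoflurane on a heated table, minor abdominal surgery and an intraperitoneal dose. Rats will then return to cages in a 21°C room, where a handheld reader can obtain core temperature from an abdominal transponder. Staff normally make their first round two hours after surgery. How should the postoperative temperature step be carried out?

1. House each waking rat alone, with half the cage over a 37°C mat, for six hours. Without this, rats can cool by 2–3°C within about an hour despite the heated table. The unheated half lets them escape the warmth.
2. Do this in both sessions, because the drop also occurs with vehicle.
3. Read the transponder at waking and at 20, 45, 60, 90 and 120 minutes. The usual round can miss the minimum.
4. Check absolute values, since both sessions could be equally cold. Below about 36°C, increase warming and recheck. Above about 38.5°C, reduce it and look for fever.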